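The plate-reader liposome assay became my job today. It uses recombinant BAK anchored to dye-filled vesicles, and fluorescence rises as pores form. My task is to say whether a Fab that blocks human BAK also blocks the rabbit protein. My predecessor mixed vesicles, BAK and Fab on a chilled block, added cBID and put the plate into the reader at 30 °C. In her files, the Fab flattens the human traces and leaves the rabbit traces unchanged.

Dye release is irreversible, so a Fab that binds after the pores open cannot lower the signal. Rabbit BAK might simply bind slowly, stay free on the chilled block and lose its epitope on activation. The human traces can't exclude that. What matters most is giving the Fab time at 30 °C before cBID.

1. I'll set up both proteins with Fab for 30 minutes, one set on ice and one at 30 °C. I'll try 0.1 mg/mL, or about 2 µM Fab, as an unoptimized starting point.

2. If I can get rate constants, I'll estimate equilibrium occupancy as C/(C + KD) and the time to reach 95% of that as 3/(kon × C + koff). C is the concentration of binding sites, one per Fab, assumed to be in excess over BAK. A KD near 2 µM would leave half the BAK free however long I waited. Constants from soluble protein at 25 °C are only rough guides for vesicles and don't apply on ice.

3. Only after pre-incubation will I add cBID and start reading. Equally warmed wells without cBID, with and without Fab, will reveal leakage or activation by heat. If the vesicles deteriorate, this approach won't suit them.

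4. I'll run a native gel shift on aliquots saved from each pre-incubation. More binding should go with less dye release.

5. If inhibition is incomplete, I'll extend the incubation until binding plateaus. After that I'll raise the Fab concentration, because more time won't help.

6. I'll state the pre-incubation conditions with my answer, and label the old rabbit traces inconclusive in the meantime.

The precedent is only one antibody, and the idea that a loop slows access to the epitope is a hypothesis. If rabbit BAK lacks the epitope, warming will do nothing. One extra plate and a gel are still a small price before calling this Fab species-specific.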